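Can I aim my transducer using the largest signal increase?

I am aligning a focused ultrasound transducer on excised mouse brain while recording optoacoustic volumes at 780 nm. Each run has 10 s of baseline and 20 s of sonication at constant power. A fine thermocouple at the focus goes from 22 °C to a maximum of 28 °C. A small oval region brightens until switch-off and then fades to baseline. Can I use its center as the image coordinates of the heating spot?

Your images arise because absorbed laser pulses generate pressure proportional to the Grüneisen parameter, the absorption coefficient and the local light fluence. Warming raises the first factor, so the signal follows temperature while the other two hold steady.

That relationship can fail during ablation. Coagulated brain scatters more, which probably deprives the core of light and can send its signal downward while heating continues. Damage must then be sought as an interruption of the heating curve. Reports of this vary among labs, so check against histology if you later make lesions.

Your sample, however, peaks at 28 °C, far too cool to coagulate. The largest fractional gain should mark the greatest warming, so go ahead.

Take each voxel's baseline median B, average its signal S over the last second of sonication, and map (S − B)/B. Mask voxels whose baseline is close to noise, smooth lightly, and take the centroid of the region above half the maximum. Repeat after cooling to see how reproducible those coordinates are.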